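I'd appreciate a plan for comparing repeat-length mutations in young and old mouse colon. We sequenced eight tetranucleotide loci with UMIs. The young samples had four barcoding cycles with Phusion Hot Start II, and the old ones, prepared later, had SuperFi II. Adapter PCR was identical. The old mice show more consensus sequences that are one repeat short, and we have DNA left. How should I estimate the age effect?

A direct comparison could report polymerase stutter as aging. SuperFi II can yield roughly twice Phusion's stutter despite their shared proofreading and DNA-binding features. Matching the longer PCR doesn't protect you, since the barcoding enzyme can matter more, and consensus retains the proportional difference.

Run one genotyped mouse DNA with both barcoding enzymes, leaving adapter PCR unchanged. Per locus, calculate the shortened share of raw reads and of families with at least three reads. Then remake both age groups with the cleaner enzyme, from one lot. Don't simply halve the old values, because that factor is too uncertain.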